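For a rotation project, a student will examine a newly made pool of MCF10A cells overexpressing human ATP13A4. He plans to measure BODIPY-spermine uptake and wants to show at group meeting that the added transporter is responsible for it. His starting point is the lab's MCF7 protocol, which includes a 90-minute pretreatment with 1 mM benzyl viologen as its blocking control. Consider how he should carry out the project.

Question 1. What will he see if he copies the protocol unchanged, and how could it mislead him?

Answer. Treated and untreated overexpressers will be about equally fluorescent. Benzyl viologen lowers the native uptake of MCF7 cells, but under these conditions it does not detectably inhibit uptake in MCF10A cells overexpressing ATP13A4. He could easily decide that his transporter contributes almost nothing, or that the pool needs remaking. In fact, active ATP13A4 raises uptake in this background by an order of magnitude or more.

Question 2. What blocking treatment should he use, and with what precautions?

Answer. He should use the spermidine analog MGBG, or methylglyoxal bis(guanylhydrazone), which reduces uptake of labeled spermine in these cells, as well as that of putrescine and spermidine. He should pretreat with 10 µM MGBG or vehicle for 30 minutes, give 1 µM BODIPY-spermine for 2 hours, then wash and measure fluorescence. MGBG also interferes with polyamine synthesis, and overexpressers are more vulnerable to it over 24 hours. He should therefore finish within the short schedule and check viability in every condition.

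Question 3. Which comparison lets him say that the uptake belongs to ATP13A4?

Answer. He needs cells overexpressing the inactive D486N mutant, which carry the extra protein without its transport activity. With parental cells, that makes three lines, each tested with and without MGBG. The parental cells supply the low baseline, which neither drug detectably reduces, so a flat result there does not mean that his stock is bad. The fall with MGBG shows that uptake in the overexpressers can be inhibited, but it may understate the transporter's share because the block need not be total. He should show all six conditions and present vehicle-treated wild type minus vehicle-treated D486N as the uptake due to ATP13A4.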